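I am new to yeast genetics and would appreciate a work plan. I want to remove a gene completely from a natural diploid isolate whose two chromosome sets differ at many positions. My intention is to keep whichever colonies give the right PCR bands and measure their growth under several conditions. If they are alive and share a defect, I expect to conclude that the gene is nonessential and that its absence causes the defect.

Add a comparison of each mutant's genome with the parent's, and do it before measuring growth. Deleting both copies in a strain like yours can yield only clones with loss of heterozygosity (LOH), meaning that the two homologs' differences have disappeared, across most of the target chromosome. The bands still look right, but even matching clones would establish neither conclusion. This occurs at KSR1 in SC5314-derived Candida albicans, so check before assuming that your isolate escapes it.

1. Save the immediate parent, every null and some unscreened control clones edited by the same method.
2. In all of them, genotype a few sites that are heterozygous in the parent. Choose sites beside the gene and along both chromosome arms.
3. Sequence the whole genome of each strain you intend to use, together with its parent.
4. For each parental heterozygous site, divide alternate reads by total reads and plot the value by position. Retained heterozygosity gives about 0.5, while runs at 0 or 1 indicate LOH. Look closely around the gene for short tracts.
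5. Estimate copy number in 500-base windows as 2 × mean window depth / median nuclear depth. Copy-neutral LOH stays near two, and loss of one homolog gives about one.
6. Select nulls that keep the parent's heterozygosity and show nothing else suspicious.

If none qualifies and the controls also have LOH, start by trying another editing method or screening more colonies. When only nulls have it, essentiality is unresolved, and a conditional shut-off in a verified heterozygous background is the first thing to try. Sequenced single-allele deletions or partial-function alleles also let you study function, though they cannot show what complete loss does.

Describe any null with large LOH as viable in that altered background, with a confounded phenotype. Rest your conclusions on the strains that are still heterozygous like their parent.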